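Finding most genes of a bile acid pathway in stool DNA seems to show that the pathway is there. In people with short bowel syndrome, its products may be nearly absent, and the matches probably come from similar genes in other bacteria. An identifier trusted in one setting can collect strangers in another.

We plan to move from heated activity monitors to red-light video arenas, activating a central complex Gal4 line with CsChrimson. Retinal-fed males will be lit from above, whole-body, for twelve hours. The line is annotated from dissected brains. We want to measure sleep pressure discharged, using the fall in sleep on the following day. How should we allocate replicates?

The parts correspond in logic, though not in mechanism.

- The gene matches correspond to Gal4 expression.
- The true carriers correspond to the central complex neurons.
- The other bacteria correspond to any labelled ventral nerve cord neurons, which the light also reaches.
- The overcalled pathway corresponds to a rebound wrongly assigned to the brain.

More flies of one genotype would only make that error more precise. With heat activation, brain neurons can induce sleep while the later fall depends on other cells in the driver, probably in the cord. That rests on one driver, and with light it is only a suspicion.

To settle it, divide the replicates between flies with and without tsh-Gal80, which blocks cord expression, plus parental controls for each. Verify by imaging that the cord goes dark and the target remains. Size the groups to detect a Gal80 effect on each phase separately, and consider homeostasis only if the fall survives.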